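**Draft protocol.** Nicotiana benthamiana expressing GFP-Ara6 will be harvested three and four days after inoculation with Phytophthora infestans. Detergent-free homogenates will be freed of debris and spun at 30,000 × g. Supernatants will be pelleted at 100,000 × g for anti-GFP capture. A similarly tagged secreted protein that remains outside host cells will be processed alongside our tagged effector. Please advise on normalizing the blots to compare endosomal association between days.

**Comments.** Nonspecific carryover of secreted protein is the familiar objection, and your extracellular control already tests for it.

Normalization, however, assumes that the material kept represents the material sampled. A step that sorts by size breaks that assumption whenever large and small objects differ in what is being measured. Bead cleanup of short DNA is an example: the shortest strands can stay in the waste liquid, and rescaling the total yield cannot recover the original mixture.

Your middle spin removes the larger compartments. Dividing by Ara6 would describe only the remainder, probably understating association and leaving you to compare two nearly blank lanes. A real change between days could disappear.

In these leaves, the 30,000 × g pellet supplies most of the effector that co-purifies with Ara6 or clathrin. The later pellet supplies little, even though crude blots show bait and effector in both. The size of the gap isn't established, so please revise as follows.

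1. Retain the 30,000 × g pellet as the principal sample on both days.
2. Resuspend each pellet without detergent and capture it on separate beads.
3. Load eluates from equal tissue weights to confirm the preference for your effector.
4. Compare days within the same fraction, reporting both total effector and effector divided by captured Ara6.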